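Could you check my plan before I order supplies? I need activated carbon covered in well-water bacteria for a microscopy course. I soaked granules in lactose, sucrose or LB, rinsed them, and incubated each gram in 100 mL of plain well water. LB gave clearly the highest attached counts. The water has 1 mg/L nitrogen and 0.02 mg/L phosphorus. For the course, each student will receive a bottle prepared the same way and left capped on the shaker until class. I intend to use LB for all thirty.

Go ahead with LB. A bottle comparison can mislead when the carbon will later receive continuously flowing water or added minerals. In those conditions, nitrogen and phosphorus accumulate to amounts that let bacteria use strongly adsorbed sucrose, and sugar can overtake LB. Your students' bottles keep their original water, so your comparison already represents the intended use.

The arithmetic agrees. Each gram receives 0.1 L of water, containing 0.1 mg nitrogen and 0.002 mg phosphorus. Fully using a typical preload of 10 mg substrate carbon would take roughly 1.2 mg and 0.26 mg, respectively. That estimate is generous, but your supply is far below it, and waiting longer adds nothing. LB helps because it brings both elements with it.

Prepare the thirty bottles with the same soak, rinse, water volume and incubation time as before, leaving air above the liquid. Include a few bottles of unsoaked carbon for comparison. Before class, sonicate samples of both kinds identically and count the released cells per dry gram to confirm colonisation.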